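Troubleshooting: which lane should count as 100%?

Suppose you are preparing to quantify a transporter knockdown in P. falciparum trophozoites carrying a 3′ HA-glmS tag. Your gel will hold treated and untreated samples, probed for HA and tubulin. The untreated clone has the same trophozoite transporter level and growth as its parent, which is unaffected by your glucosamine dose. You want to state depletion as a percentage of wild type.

Use the untreated tagged lane. That choice misleads when the cassette has shifted expression before treatment, as at pfut, where a raised starting level makes modest depletion look severe. Your clone already matches its parent in protein and growth at the relevant stage, and the dose does nothing to the parent, so this lane represents wild type.

Correct each HA band for tubulin, then calculate depletion as 100 × (1 − treated/untreated). Report that figure as the reduction from wild type, and run the gel as planned.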